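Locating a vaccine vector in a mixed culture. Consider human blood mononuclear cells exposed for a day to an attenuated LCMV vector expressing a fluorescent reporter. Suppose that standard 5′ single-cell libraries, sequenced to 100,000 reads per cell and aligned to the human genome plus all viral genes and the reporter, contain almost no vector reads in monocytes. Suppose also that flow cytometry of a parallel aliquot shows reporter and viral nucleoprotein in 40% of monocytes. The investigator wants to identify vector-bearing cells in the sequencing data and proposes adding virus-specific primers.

Make a new set of libraries with vector-specific primers added at reverse transcription, as the investigator proposes. Retain oligo-dT in the reaction so that host transcripts still identify the cell types.

Such primers are often unnecessary. In HLA-DR-enriched human cultures, standard GEM-X 5′ chemistry ordinarily detects untailed arenavirus vector RNA in about a third of monocytes a day after one infectious unit per cell. The mistake is to write off those libraries merely because the RNA has no tail, or to align them to a reference that omits the vector.

Neither applies here. The vector genes are in the reference, the depth far exceeds the recommended 30,000 reads per cell, and flow cytometry independently confirms infection. The simpler remedies are exhausted.

Divide an exposed cell suspension between standard and supplemented reactions, and include a mock. Calculate the positive fraction for each cell type, inspect empty droplets and lymphocytes for background, and compare with flow cytometry. Improvement is possible but not assured. With signal this poor in demonstrably infected cells, custom primers are the sensible next experiment.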